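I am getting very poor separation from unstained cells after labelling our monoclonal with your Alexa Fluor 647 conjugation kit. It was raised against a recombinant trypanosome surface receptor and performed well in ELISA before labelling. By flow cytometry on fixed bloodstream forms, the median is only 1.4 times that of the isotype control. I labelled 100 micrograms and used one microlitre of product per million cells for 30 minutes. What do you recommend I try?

First, test the unlabelled monoclonal on the same cells with a fluorescent secondary. My best bet is that it sees little of its epitope on fixed trypanosomes, because binding recombinant protein in ELISA does not guarantee access through the VSG coat. Alongside that, compare labelled and unlabelled antibody in an ELISA dilution series to see whether conjugation harmed binding.

- If both work in ELISA but neither stains cells, the epitope is probably hidden, fixation sensitive or scarce. Fixing warm can hide proteins beneath the coat, probably by cross-linking VSG into a barrier that detergent does not open. Chill and wash the cells in ice-cold PBS with 10 mM glucose and 40 mM sucrose, then fix in 3% formaldehyde at 0°C for ten minutes. This may not help every receptor, so run your usual fixation alongside. Also try 1 to 2% formaldehyde for ten minutes on ice, with and without 0.1% saponin during staining, and live cells kept on ice, although their coat still hides buried epitopes. Check by microscopy too, since a receptor confined to the flagellar pocket can give a convincing spot but very little shift by flow.
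- If the conjugate has lost ELISA activity, it may be overlabelled or modified at the binding site. Use less dye per antibody, or switch to Fc-directed labelling.
- If the conjugate binds in ELISA but only indirect staining works, suspect too little antibody, poor labelling or a need for amplification. Measure absorbance at 280 and 650 nm to calculate recovery and degree of labelling, aiming for roughly three to seven dyes per IgG. Tris, glycine, BSA or gelatin in the starting antibody compete for amine-reactive dye and should be removed before relabelling.

For the next run, titrate by mass, since one microlitre could be too little or too much. Try 0.03, 0.1, 0.3, 1 and 3 micrograms per million cells in 100 microlitres of PBS with 1% BSA for an hour, then wash twice. Match the isotype for concentration and approximate dye loading, and include unstained cells. If the isotype is much brighter than those, reduce the dose and remove any free dye with a desalting column.

If the receptor is simply scarce, stay with indirect staining or use a PE secondary for more brightness. A knockdown or overexpressing line is the best way to establish whether a small shift is real.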